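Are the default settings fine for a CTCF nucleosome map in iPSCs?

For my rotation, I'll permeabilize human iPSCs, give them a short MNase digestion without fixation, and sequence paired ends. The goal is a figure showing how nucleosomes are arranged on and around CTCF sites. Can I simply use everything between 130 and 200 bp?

Possibly, but CTCF sites can give central fragments around 122–137 bp that leak into that range. Plot length against motif distance first, since the sizes are documented only for one iPSC line and its neural progenitors. Labs' results conflict on whether this is CTCF or a fragile nucleosome, so check with H3 ChIP after light and heavier digestion, plus matched CTCF ChIP, before labeling it. If you see overlap, draw the flanks from about 162–188 bp and show the center separately, because that cutoff could hide fragile nucleosomes.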